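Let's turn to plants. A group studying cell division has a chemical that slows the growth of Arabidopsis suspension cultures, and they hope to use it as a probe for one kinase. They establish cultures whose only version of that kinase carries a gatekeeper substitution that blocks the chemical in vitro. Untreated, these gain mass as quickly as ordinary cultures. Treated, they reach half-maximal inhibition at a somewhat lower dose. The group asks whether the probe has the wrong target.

They cannot tell yet. Healthy cultures can conceal a half-active enzyme if a relative takes up the work, and a probe that also blocks that relative can erase or invert the expected protection. Have them measure substrate phosphorylation per unit of each enzyme, without drug. Next, they should dose both cultures with two more chemicals: one selective for the relative, and one that blocks the normal target but spares the mutant and the relative. Extra sensitivity to only the first points to compensation. That idea rests on a single kinase, so they should see whether restoring activity reverses it.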